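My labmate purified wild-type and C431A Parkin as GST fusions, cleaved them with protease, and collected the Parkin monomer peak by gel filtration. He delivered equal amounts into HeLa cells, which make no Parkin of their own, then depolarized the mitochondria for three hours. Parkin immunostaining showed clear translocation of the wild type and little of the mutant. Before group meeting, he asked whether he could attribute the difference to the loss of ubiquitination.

He can, and his planned analysis is appropriate. The mention of GST deserves a moment's attention, because GST dimerizes. When it remains attached, it can bring catalytically dead Parkin onto depolarized mitochondria in visible amounts, as the oligomeric Ash tag also does. The likely reason is that one molecule holding phospho-ubiquitin carries another with it. Such a fusion can hide Parkin's usual dependence on its own activity.

In this preparation, GST was cut off and monomeric Parkin was collected before anything entered a cell. No tag remained to hold the molecules together, so that route to recruitment is absent. The wild type can lay down ubiquitin that PINK1 converts into additional binding sites, while C431A has only the few sites that arise without its help.

I told him to proceed with normal scoring, counting over 100 Parkin-positive cells per condition in each of three experiments and including vehicle-treated cells. He has no need for new fusion constructs. His slide can say that efficient accumulation in these cells depends on Parkin's catalytic activity.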